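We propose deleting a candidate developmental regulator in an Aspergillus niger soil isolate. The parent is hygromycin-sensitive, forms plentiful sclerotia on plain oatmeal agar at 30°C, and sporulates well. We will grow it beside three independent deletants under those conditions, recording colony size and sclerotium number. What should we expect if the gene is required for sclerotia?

Comparing development on unsupplemented plates made me pause. A requirement stays hidden when the conditions never call on the process concerned. That happens with the common laboratory strain, which makes essentially no sclerotia on ordinary media, so defective mutants resemble it. It needs separate plates, such as malt extract agar with 1% Triton X-100, to reveal the difference.

That trap requires an inactive parent, however, and yours already makes sclerotia under the proposed conditions. There is a trait to lose.

Proceed with plain oatmeal agar and count the strains side by side. If the gene is required there, expect sclerotia on the parent and few or none on all three deletants.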